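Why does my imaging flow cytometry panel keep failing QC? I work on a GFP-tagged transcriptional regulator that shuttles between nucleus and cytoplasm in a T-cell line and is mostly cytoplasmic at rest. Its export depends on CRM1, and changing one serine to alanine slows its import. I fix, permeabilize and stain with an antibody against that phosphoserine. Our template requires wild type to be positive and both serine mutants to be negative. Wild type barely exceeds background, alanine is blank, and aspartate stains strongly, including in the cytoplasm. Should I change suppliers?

The GFP channel counts every molecule, while the antibody channel counts only those displaying its epitope. Your large cytoplasmic pool could be almost entirely unphosphorylated, with the phosphate present only during a short nuclear visit. Meanwhile, some phosphosite antibodies bind aspartate efficiently, and phosphatases cannot remove it. A working antibody could therefore give exactly your pattern, and your template would reject it.

Test this before buying anything.

1. Run wild-type, phosphatase-treated, alanine and aspartate proteins on one blot, using wild-type material known to be phosphorylated. If aspartate is detected while the dephosphorylated and alanine forms are weak or blank, try the mimic as your staining positive. It demonstrates detection, and says nothing about phosphorylation.
2. Use the slow import of the alanine mutant as a clue to look in the nucleus.
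3. Trap the protein there. Split wild-type cells between vehicle and a short treatment with a CRM1 inhibitor, and confirm that nuclear GFP rises. Make separate nuclear and cytoplasmic masks, and record antibody intensity and similarity to the GFP image in each. This is the most informative step.
4. Give the same treatment to alanine cells and to a knockout that also lacks any relatives sharing the epitope. Check the alanine cells for signal from endogenous proteins.
5. Compare mimic and wild-type cytoplasm at matched GFP levels. Mimic staining there argues against poor permeabilization.
6. Derive gates from these controls over independent runs.

If that works, accept runs in which mimic staining tracks GFP, trapped wild type gains GFP-associated nuclear signal, and treated negatives do not. Reject runs in which established positives fail or negatives show the positive pattern. Dark cytoplasm in resting wild type should no longer count against you.

The evidence for this approach comes from one antibody against an overexpressed plant protein, so your controls must establish it here. The inhibitor could itself induce phosphorylation, and epitopes can be masked, so nuclear staining will not prove that phosphorylation drives import.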